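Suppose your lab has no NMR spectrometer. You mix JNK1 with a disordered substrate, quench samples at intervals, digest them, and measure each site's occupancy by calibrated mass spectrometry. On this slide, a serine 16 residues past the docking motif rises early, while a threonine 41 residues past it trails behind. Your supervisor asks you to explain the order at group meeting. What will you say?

Many of you will say that the closer site meets the enzyme more often. But notice that the sequences differ too. Whichever instrument you use, JNK1 generally favours serine over threonine, and flanks can strengthen or overturn that preference. Distance adds little from around 13 to 43 residues downstream. The big positional penalty comes from being upstream.

So swap the two segments, flanks included, and repeat your time course. You should see the speed travel with the sequence. Do run that check, because the evidence is narrow and other groups' findings vary.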